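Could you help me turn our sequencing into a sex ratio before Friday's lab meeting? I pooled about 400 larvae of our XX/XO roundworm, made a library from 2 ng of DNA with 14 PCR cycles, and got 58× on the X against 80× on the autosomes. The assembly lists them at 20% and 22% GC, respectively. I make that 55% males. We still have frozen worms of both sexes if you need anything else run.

Hold that figure, because your pool might contain no males. PCR can deplete a slightly AT-richer X. With a GC gap like yours, *Strongyloides ratti* females can show only about two-thirds of autosomal depth on the X. Labs disagree on how general this is, so test your species.

1. Sequence replicate libraries from your frozen females, choosing ones without embryos. Keep the 2 ng input, 14 cycles, polymerase, sequencer and filters.
2. Average their X:autosome ratios to get b.
3. Report the male fraction as 2(1 − 0.725/b), assuming that larvae contribute DNA equally.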